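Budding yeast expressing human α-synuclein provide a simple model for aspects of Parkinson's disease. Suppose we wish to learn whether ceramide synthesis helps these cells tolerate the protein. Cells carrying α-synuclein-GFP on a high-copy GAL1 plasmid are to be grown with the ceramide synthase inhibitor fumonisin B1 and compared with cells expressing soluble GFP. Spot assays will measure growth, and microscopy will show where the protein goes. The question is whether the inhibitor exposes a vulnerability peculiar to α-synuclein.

Answering this requires a control that, like α-synuclein, associates with the plasma membrane. GFP with a short membrane anchor seems innocuous in untreated wild-type yeast, where it outlines cells that grow normally. On fumonisin B1, however, cells overexpressing it grow far worse than those with soluble GFP. Most also develop inclusions, as cells with α-synuclein do, while soluble GFP remains diffuse. These effects require the anchor and probably reflect a general fault in plasma membrane protein trafficking. A contrast with soluble GFP alone can thus give a false impression of specificity.

The experiment is carried out in four steps.

1. Construct anchored GFP by attaching the tail of Ste18 or Ras2 to its C terminus.
2. Express anchored GFP, soluble GFP and α-synuclein-GFP at comparable levels, each with and without 5 µM fumonisin B1. Soluble GFP still measures the cost of making GFP. Include empty vector to measure the slowing caused by the drug itself.
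3. After 6 hours of galactose induction, photograph the cells and count those with inclusions.
4. Spot tenfold serial dilutions on galactose plates with and without inhibitor, and score after 3 days at 30°C.

When both anchored GFP and α-synuclein impair growth, a reasonable first move is to match their measured abundance and calculate, for each, growth with inhibitor divided by growth without it. A lower ratio for α-synuclein indicates an additional defect that may be specific. It is not yet known whether this calculation truly isolates such an effect, since the proteins could respond through distinct mechanisms.

Interpret growth and localization one at a time. Specificity gains support where α-synuclein responds and anchored GFP reaches the membrane unaffected. Where the two respond similarly, do not present that readout as a vulnerability peculiar to α-synuclein.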